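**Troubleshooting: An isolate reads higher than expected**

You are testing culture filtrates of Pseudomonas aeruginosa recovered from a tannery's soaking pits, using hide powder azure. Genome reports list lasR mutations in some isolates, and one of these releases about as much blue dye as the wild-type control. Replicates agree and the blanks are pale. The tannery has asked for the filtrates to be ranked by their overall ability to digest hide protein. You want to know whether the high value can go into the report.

A reading like this causes trouble when it is used to decide whether LasR-regulated protease output is intact. Some lasR mutants digest hide well despite being deficient, so that decision requires casein and elastin. Here, however, the requested quantity is overall hide digestion, which the assay measures directly. A filtrate that breaks down hide strongly belongs near the top of the list whatever its genotype. Keep the hide powder assay and complete the ordinary checks.

1. Confirm that replicate cultures had the same medium, temperature and growth time. Filtrates should have been adjusted with medium to one harvest OD600 equivalent and thawed no more than once.

2. Confirm that every tube received the same mass of powder and the same volumes of buffer and filtrate. The powder settles quickly, so weigh it individually or keep the suspension stirred while dispensing.

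3. Run sterile medium and filtrate heated at 95°C for 10 minutes alongside the samples. These show how much color comes from the filtrate or from dye leaching.

4. Shake all tubes at the same temperature for the same time. Centrifuge, transfer the supernatant without disturbing the pellet, and read its absorbance at 595 nm. Subtract the blank.

5. Use a dilution series of one active filtrate to find the range in which the signal follows the amount added. Dilute and repeat any sample above that range, since running short of substrate makes strong filtrates look alike.

6. Read relative activity from that curve and multiply by any extra dilution factor. Rank the replicate means, show their spread, and avoid separating isolates whose differences lie within that spread.

If these checks pass, include the high value as measured. Label the column "bulk hide-degrading activity" and state the growth and assay conditions. The lasR mutation gives no reason to discard the result, and this ranking needs no additional substrate.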